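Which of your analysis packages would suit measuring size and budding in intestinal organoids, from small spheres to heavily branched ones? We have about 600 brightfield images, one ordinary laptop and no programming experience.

I would use ilastik followed by Fiji. Both are free, need no programming and run on an ordinary laptop.

In ilastik's Pixel Classification workflow, paint organoid and background on 10 to 15 images covering your range of shapes and lighting, then batch process the rest. In Fiji, threshold the exported masks, fill holes and run Analyze Particles for area, circularity and solidity. The macro recorder and batch processor will repeat this across the folder.

Solidity falls as budding increases, making it a useful score across your whole range. Check it against manual bud counts on about 50 organoids, set the scale first, and exclude touching organoids, which mimic branching.

If shadows or debris defeat the classifier, outline a random, blinded subset by hand in Fiji.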